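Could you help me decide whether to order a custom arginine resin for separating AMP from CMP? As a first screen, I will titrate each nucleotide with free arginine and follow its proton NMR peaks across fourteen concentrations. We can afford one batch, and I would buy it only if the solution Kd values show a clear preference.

Your purchase depends on an affinity order that could change with the peak you follow. AMP's protons give conflicting apparent constants with glycine and aspartate, so check for this with arginine.

Fit all resolved, nonexchanging protons individually, preferably two or more per nucleotide, to δ = δ₀ + Δδmax·L/(Kd + L), where L is arginine concentration. Switch to the quadratic equation unless Kd greatly exceeds the nucleotide concentration. Straight lines alone cannot establish a preference.

Where protons agree, or only weak or almost linear responses differ, fit a common Kd with individual intercepts and amplitudes, and show the spread. This approach is sound for cyclodextrins, although its accuracy for your pairs is unsettled. Where large, saturating responses conflict, keep their values apart and check pH, magnesium and referencing.

Now recompute the order with each proton removed. If removal leaves no well-constrained curve, note that one proton carries the estimate. Order the resin if the preference exceeds its bootstrap uncertainty and survives all informative removals. Otherwise, hold the purchase until another technique confirms selectivity.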